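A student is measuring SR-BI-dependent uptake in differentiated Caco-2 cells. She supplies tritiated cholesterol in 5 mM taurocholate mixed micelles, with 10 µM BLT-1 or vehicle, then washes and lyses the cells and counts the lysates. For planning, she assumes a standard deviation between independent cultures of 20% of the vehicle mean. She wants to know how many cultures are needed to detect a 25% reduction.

Question 1. When would adding replicates fail to reveal SR-BI activity?

It fails when the tracer does not report the receptor. In micelle-fed Caco-2 cells, 22-NBD-cholesterol can show no response to BLT-1 although 21-methylpyrenyl-cholesterol uptake falls by more than half. NBD is not reliably passive either, since high-dose ezetimibe in these cells, or SR-BI deletion in mouse macrophages, can reduce its entry. Laboratories get mixed results, so anyone using it should validate it in their own cells.

Question 2. Does that concern alter this student's design?

No, it does not. She uses tritiated cholesterol, which has no attached fluorophore and depends on micelles as ordinary cholesterol does. She can keep her tracer and size the experiment in the usual way.

Question 3. How many cultures should she use?

For 80% power at a two-sided 5% significance level, n ≈ 16 × (standard deviation/difference)². Here, 16 × (20/25)² is about 10.2, so she should plan on 11 or 12 independent cultures per group. She then compares counts per milligram of protein and reports the reduction with its confidence interval as BLT-1-sensitive uptake.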